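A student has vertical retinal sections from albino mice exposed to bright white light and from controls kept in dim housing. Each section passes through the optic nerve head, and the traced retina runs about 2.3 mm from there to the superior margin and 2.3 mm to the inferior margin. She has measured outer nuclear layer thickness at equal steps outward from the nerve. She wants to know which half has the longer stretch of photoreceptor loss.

Damage is assigned to the wrong half when it lies between the chosen divider and the midpoint of the retinal arc. This happens in zebrafish, whose ventral nerve can make a mostly ventral rod lesion appear dorsal.

Here the arc totals 4.6 mm, so its midpoint falls at 2.3 mm, at the nerve itself. There is no intervening stretch to misassign. The student should split at the nerve as usual, apply one thinning threshold against matching control positions, and compare the superior and inferior lesion lengths within each mouse.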